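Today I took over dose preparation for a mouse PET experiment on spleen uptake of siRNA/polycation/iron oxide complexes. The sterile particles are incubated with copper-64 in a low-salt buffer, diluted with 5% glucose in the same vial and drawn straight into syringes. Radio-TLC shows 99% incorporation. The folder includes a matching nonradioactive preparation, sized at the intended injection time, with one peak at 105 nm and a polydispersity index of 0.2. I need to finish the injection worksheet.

The particles stay in one vial from labeling to injection. Incorporation is high enough that the procedure has no cleanup, so they meet neither desalting resin nor PBS.

That matters because complexes like these can aggregate to micron size during PD-10 elution in PBS and then give a misleading lung signal. Had we purified them that way, I would filter the pooled fractions through 0.22 µm PVDF, allow for losing about a fifth, and measure the concentration again before dosing. Here the step responsible is missing, and the matched preparation has a suitable size at the time of use. Adding a filter to remove column aggregates would serve no purpose.

The existing procedure can stand. My worksheet will take the particle mass placed in the vial and divide it by the final volume, including the glucose. Each animal's required mass, from its weight and the dose per kilogram, divided by that concentration gives the volume to draw. I will check it against our volume limit and the activity needed for PET, work aseptically, and record the residual activity in each syringe.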